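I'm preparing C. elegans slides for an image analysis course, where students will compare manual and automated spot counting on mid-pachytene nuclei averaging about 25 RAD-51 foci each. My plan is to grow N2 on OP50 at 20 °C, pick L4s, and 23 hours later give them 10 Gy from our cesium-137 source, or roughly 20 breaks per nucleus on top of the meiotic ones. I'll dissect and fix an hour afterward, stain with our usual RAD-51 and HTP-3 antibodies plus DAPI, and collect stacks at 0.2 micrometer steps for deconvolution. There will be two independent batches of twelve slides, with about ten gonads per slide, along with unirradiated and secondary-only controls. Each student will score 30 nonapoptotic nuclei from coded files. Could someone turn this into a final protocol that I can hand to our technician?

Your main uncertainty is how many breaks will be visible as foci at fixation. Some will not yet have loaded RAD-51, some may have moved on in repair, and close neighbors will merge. Has anyone counted foci at this dose with your staining and microscope? All three effects lower the count, so the break estimate probably promises too much. The size of the shortfall cannot be calculated and comes only from experimental measurement. A dose of 10 Gy can leave you near half your target, and 25 foci may take about 30 Gy. That evidence is thin and laboratories differ, so check it before making the course slides.

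Have the technician grow N2 on OP50 at 20 °C and give 0, 10, 20, 30 and 45 Gy at 23 hours after L4. Fix one hour later, then stain, image and deconvolve as you describe. Count nonapoptotic mid-pachytene nuclei in at least six gonads per dose across two replicates, and interpolate the dose giving 25 foci. Prepare both batches of twelve slides and their controls at that dose, confirming the mean in the first batch before coding 30 nuclei for each student.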